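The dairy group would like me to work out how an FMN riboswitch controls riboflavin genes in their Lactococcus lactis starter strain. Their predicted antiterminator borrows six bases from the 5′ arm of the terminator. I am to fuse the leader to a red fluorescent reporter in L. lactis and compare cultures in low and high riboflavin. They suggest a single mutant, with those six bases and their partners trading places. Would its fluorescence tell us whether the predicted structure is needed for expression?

If that mutant came out dark in both media, it would support the prediction. A bright one would leave me unable to tell a wrong model from a broken terminator.

I can't dismiss the second possibility just because the stem still pairs. In the Bacillus subtilis yxjA switch, carried on a reporter plasmid in E. coli, a couple of traded pairs lock expression off, while trading the entire overlap impairs termination and leaves it on. Position matters too, with the loop end tolerating fewer changes. Those limits aren't established for an FMN switch in Lactococcus, so I should treat the effect as something to check for and find my own limits.

I'll begin by confirming which terminator pairs contribute their 5′ bases to the predicted antiterminator. From the loop end of that stretch I'll trade one pair, then two, then three, and I'll do the same from the other end.

All six mutants will grow beside the unchanged leader at both riboflavin levels, in independent replicates. I want the smallest edit that keeps fluorescence low in both. Once I have it, the model has support and I stop. Only continued switching justifies longer edits.

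A mutant that stays bright needs another comparison. I'll make the same deletion in it and the unchanged leader, removing the aptamer and the antiterminator's upstream strand. Alongside reporter-free cells and a construct with no terminator, the unchanged deletion must read dim. If the mutant exceeds it beyond replicate scatter, its terminator leaks, and I'll retreat to fewer trades or the opposite end. If they are equally dim, I'll search for new pairing with the deleted sequence and redesign.

If termination gives out before anything locks off, my first resort is to mutate the upstream strand. That is unproven, and altered aptamer pairing could confound it.

I'll send the group the six-mutant design.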